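Can a result repeat perfectly and still depend on who supplied the reagent?

The respiration inhibitor antimycin A shows that it can. One lot halts division in cultured heart-derived cells while others hardly affect it, although all raise the same stress marker. The responsible difference is unknown.

Likewise, equally rated lots of a digestive enzyme can leave different amounts of starch undigested in wholemeal, possibly through interference from the flour. Flours shift unequally, so no single correction works. Both reagents vary in ways that their labels miss.

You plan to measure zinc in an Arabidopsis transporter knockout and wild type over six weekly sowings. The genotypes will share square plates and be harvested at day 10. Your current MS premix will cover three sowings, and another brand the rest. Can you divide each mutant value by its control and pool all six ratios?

The source of a material changes midway. Dividing by a control cancels that change only if both samples respond in proportion.

| Earlier cases | This plan |
|---|---|
| Inhibitor or enzyme lot | Brand of premix |
| Repeats from one vial | Sowings from one tub |
| Flours shifting unequally | Genotypes responding unequally |

Pooling could therefore blend a large effect with none, giving an average true of neither medium.

Specifically, premixed MS can contain nonstandard citrate (50 µM in one product), which can lower seedling iron and make genotypes diverge in zinc. Prepare every sowing's baseline from individual salts, and add 0, 50 and 100 µM citrate at matched pH. Calculate ratios for each medium, and test the genotype-by-citrate interaction before pooling across media.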